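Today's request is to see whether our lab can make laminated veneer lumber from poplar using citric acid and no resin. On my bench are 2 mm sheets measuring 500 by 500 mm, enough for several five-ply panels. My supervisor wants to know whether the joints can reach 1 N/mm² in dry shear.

I should treat just one surface at each interface and press it onto untreated poplar. Habit would have me cover both for good measure, but two coated surfaces are liable to come apart, and I might then reject a usable binder.

At 134 g/m², a quarter of a square metre takes 33.5 g of 50% solution. Four sheets per panel get that on their upper sides, plus a pencil mark. The cap sheet gets nothing. After six hours of drying at 60 °C, I will assemble them with the grain aligned, confirming that every mark faces the ceiling. One inverted middle sheet would create both a doubly coated joint and an empty one.

My press programme, at 180 °C, is 5 minutes at 1.5 MPa, 10 at 3.0, 2.5 at 1.5 and 2.5 at 0.5. Then I will examine cut edges and shear the specimens.

I cannot say why double coating fails, and support for avoiding it is only qualitative. Identically processed replicates with half doses and full doses on both faces would help separate location from amount.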